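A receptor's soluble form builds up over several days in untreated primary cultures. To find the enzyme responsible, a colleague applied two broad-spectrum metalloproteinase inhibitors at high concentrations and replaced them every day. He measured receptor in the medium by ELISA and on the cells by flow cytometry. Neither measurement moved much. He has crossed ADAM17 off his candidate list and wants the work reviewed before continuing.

Neither observation justifies removing ADAM17. Inhibitors such as BB-94 and GM6001 can leave prolonged basal shedding mostly intact even where ADAM17 contributes substantially, despite his dosing precautions. This warning rests on little evidence across systems, but it means he needs a knockdown whatever the drugs show. Flow cytometry cannot rescue the argument, since shedding can drop without surface receptor increasing.

The deciding experiment uses at least two independent lentiviral shRNAs, because transient siRNA may wear off. He should confirm loss of ADAM17 protein on both sides of a 72-hour collection, divide the ELISA values by cell number, and compare them with a non-targeting control across three or more biological replicates and two isolates.

Lower release with both shRNAs puts ADAM17 back on the list. Unchanged release removes it as a major contributor only with strong depletion and a confidence interval that excludes a meaningful effect. Weak depletion or disagreement settles nothing.

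Separate overexpression of TIMP-1, TIMP-2 and TIMP-3 supplies corroboration. A response to TIMP-3 alone, without caspase-3 activation, is consistent with ADAM17, although TIMP-3 has other targets.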